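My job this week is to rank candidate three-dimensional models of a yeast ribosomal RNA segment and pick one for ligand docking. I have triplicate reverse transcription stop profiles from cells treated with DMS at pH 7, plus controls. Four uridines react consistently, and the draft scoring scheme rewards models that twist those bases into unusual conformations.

That reward could select the wrong docking model. Ribosomal RNA is rich in pseudouridine, which might explain these stops without any twisting. Not everyone sees this effect, so I should check it here.

I will retain all four in the reported profile but score with A and C for now. Next I will consult known modification sites and run CMCT on denatured RNA without DMS, followed by four hours at pH 10.4 and 37 °C. Stops exceeding a CMCT-free control will flag probable pseudouridines. Only for clearly negative sites will I reconsider unusual geometry.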